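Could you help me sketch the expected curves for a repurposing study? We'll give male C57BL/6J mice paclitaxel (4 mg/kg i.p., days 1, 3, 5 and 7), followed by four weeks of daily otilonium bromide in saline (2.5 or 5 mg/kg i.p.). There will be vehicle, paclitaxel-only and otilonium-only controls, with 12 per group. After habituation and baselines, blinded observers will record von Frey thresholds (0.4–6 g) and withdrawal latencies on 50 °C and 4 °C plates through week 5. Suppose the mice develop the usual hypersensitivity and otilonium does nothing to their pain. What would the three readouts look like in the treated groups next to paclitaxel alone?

I'll start with paclitaxel alone, since that sets the shape. I expect sensitivity to develop during the first week, be strongest around weeks two to three, and persist or partly recover by week five. As rough sketching values, von Frey thresholds might fall to half of baseline or less, while cold latency might shorten by a third to a half. Heat latency should shorten too, usually less dramatically.

Could otilonium change withdrawal without changing pain? It blocks calcium channels and muscarinic receptors, and injection bypasses the poor absorption that normally confines it to the gut. A weak or unwell mouse could respond slowly and look relieved. But its permanent charge limits brain entry, making sedation unlikely, and relaxing intestinal muscle shouldn't impair paw withdrawal. It would take appreciable weakness or malaise to mimic a rescue, and I have no good reason to expect that at these doses. The otilonium-only group should reveal such an effect as thresholds or latencies rising above vehicle.

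I also wonder about the 0.4 g lower limit. The most sensitive mice may reach it, flattening the bottom of the mechanical curve. That could hide further worsening, but with baselines of roughly 1 g or more, it would neither conceal the paclitaxel effect nor create an apparent benefit.

So I would draw both otilonium-treated paclitaxel groups on top of the paclitaxel-only curve in all three panels. They start at the same baseline, fall to the same lower von Frey thresholds and shorter 50 °C and 4 °C latencies, and share any late recovery. There is no separation when otilonium starts and no ordering between 2.5 and 5 mg/kg. Vehicle and otilonium-only mice stay together near baseline, above the other three curves.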